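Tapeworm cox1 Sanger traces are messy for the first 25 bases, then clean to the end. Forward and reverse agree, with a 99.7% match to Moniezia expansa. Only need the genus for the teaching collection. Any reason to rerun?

No, there's no reason to rerun. The first 20 to 40 bases of a Sanger read are normally messy because the shortest fragments resolve poorly in the capillary. Clean, agreeing reads with a 99.7% cox1 match are ample for the genus, so label it Moniezia.

Trim the messy ends and primers, and save the consensus and both traces under the specimen number. In the catalogue, note "closest match M. expansa, 99.7%" with the accession, alignment length and search date, so anyone who wants the species later can pick up from there.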